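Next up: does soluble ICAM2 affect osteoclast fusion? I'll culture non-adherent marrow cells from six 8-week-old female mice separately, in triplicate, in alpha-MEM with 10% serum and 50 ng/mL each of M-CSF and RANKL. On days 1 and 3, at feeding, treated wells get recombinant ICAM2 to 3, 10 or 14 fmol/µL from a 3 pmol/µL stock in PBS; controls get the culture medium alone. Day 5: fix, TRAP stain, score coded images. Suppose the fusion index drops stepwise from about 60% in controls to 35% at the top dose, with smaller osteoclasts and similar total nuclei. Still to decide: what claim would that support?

Your controls receive no PBS, and the PBS volume rises with dose, so it is worth checking its size. The stock is 3,000 fmol/µL, making the top dose a dilution of about 1 in 214, or 0.47% by volume. The lower doses add 0.10% and 0.33%. Even if both additions accumulated, the total would be under 1%. That takes RANKL from 50 to no less than about 49.5 ng/mL and barely changes serum, calcium, phosphate or osmolality. It cannot plausibly lower fusion from 60% to 35%. The protein itself is at 3 to 14 nM, roughly under 1 µg/mL, which is an ordinary range for a recombinant ligand.

Fewer cells would also reduce fusion by reducing encounters, but that would require substantial cell loss, and similar total nuclei argue against it. A remaining distinction is that fusion comes after differentiation, migration and adhesion. Since ICAM2 is present from day 1, slowing any of those could produce the same day 5 picture. That limits the mechanism you can name without undermining the observed effect.

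The result would support the claim that soluble recombinant ICAM2 dose-dependently reduces osteoclast fusion, measured as multinucleation at day 5, in M-CSF/RANKL-driven marrow cultures from female mice. At 14 nM the reduction is about 25 percentage points, or roughly 40%, with smaller osteoclasts and no evident cell loss. Claiming action on the fusion step itself would need late addition to committed precursors and differentiation markers, but the culture-level claim stands with your present controls.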